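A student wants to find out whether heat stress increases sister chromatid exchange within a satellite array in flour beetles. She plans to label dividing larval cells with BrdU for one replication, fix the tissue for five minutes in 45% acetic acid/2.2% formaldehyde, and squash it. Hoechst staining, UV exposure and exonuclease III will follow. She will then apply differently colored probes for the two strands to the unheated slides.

**Which step most threatens her conclusion, and why?**

Fixation does. Only removal of the BrdU strand should uncover a probe's target, yet five minutes in 45% acetic acid can lead to signal regardless of labeling. The suspected cause is acid breakage that lets the enzyme remove parental DNA too. Color on the wrong sister could be mistaken for an exchange or make one unreadable.

**What should she do instead?**

She should keep a 4–5 minute fixation but switch to 13% acetic acid/4% formaldehyde. A 1 mL batch contains 250 µL of 16% formaldehyde, 130 µL of glacial acetic acid and 620 µL of water. Cutting the acid is the essential change.

**How will she know that it works in beetles?**

The recipe rests on unquantified experience with Drosophila testis rDNA, so she needs her own check. Larvae given no BrdU, but otherwise treated identically, should yield essentially no signal. If they yield some, she should suspect the fixative first and try lower acid concentrations, choosing one that clears this control while still spreading the chromosomes.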